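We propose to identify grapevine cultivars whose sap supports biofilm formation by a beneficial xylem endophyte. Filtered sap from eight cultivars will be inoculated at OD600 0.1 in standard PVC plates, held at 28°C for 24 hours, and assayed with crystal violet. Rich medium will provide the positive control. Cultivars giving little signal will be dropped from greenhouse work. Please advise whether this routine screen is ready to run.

The screen judges each host by its fluid alone, while the cells must settle on something that no host contains. If that material restricts attachment, all the treatments can be pressed toward zero and real differences disappear. PVC may do so here: a xylem bacterium can coat it well in rich medium and hardly at all in sap, probably because the cellulose-rich vessel wall is missing. Your positive control would then pass while suitable cultivars were discarded.

I would ask for a pilot first, because low signal in uncoated wells cannot establish that a sap fails to support biofilm. Prepare glass wells with 0, 5, 10 and 20 mg/mL carboxymethyl cellulose–dopamine, adding 20 µL of 1 M NaOH per mL, incubating overnight at 37°C and rinsing three times. On glass this wall mimic can give around six times the coverage, but support is limited and does not extend to PVC. Test sap and rich medium, record growth, and stain cell-free blanks for every combination. Measure coverage by imaging, and screen the cultivars on whichever surface best distinguishes cultures from blanks.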